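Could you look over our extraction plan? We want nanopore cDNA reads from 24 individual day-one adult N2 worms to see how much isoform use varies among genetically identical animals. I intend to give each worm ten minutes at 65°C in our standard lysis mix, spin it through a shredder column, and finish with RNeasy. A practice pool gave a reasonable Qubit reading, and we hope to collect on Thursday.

Drop the incubation. Warm detergent and proteinase K lysis can fragment RNA without lowering the Qubit reading, and neither column repairs it. Milling undigested worms preserves integrity at a similar yield.

Start with each worm in 350 µL of RLT plus 1% beta-mercaptoethanol and a 5 mm steel bead. Mill immediately at room temperature, twice for 2 minutes at 20–30 Hz, then centrifuge and take the supernatant through RNeasy.

Single-worm integrity is less well established, so before Thursday check triplicate pools of about 30 by capillary electrophoresis, aiming for an RNA Quality Number of at least 8.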